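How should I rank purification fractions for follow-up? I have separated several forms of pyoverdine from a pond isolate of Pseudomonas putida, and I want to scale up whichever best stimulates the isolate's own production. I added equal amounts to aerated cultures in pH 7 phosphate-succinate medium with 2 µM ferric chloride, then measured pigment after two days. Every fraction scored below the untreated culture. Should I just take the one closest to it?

No, because that might select the poorest iron carrier. Your untreated cells are iron-starved on ferric chloride, so even a good inducer can lower production by feeding them. Repeat the screen, putting each fraction into iron-free medium before adding freshly made ferrous sulfate to 2 µM. Even in air and without a chelator, this can silence background synthesis for two days. It is established for only one strain, so make sure your untreated culture grows with barely any pigment. Rank by final pyoverdine minus the amount added, relative to that control.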